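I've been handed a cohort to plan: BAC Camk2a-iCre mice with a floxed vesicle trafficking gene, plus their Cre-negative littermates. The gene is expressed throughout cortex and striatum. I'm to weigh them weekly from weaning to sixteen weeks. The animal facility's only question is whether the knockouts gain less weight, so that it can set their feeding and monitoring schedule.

Does the driver's reach matter here? It recombines in some 80% of striatal cholinergic interneurons besides projection neurons, so before blaming a particular cell type I would co-stain both genotypes for choline acetyltransferase and the protein.

But the facility only wants to know whether these animals grow differently. Littermates answer that whichever cells lose the gene, so I need no extra staining. I'll weigh them blind to genotype, compare growth curves allowing for sex and litter, and recommend extra feeding support if the knockouts lag.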